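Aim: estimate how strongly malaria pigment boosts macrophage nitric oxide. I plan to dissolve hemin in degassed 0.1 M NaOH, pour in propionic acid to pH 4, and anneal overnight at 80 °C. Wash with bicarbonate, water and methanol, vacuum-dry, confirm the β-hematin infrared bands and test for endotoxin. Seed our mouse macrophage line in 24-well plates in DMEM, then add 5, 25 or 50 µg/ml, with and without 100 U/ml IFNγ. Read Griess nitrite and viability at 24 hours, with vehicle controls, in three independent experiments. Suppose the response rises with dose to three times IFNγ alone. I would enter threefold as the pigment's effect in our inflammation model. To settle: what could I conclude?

Several things could raise nitrite here without telling me much about pigment. Endotoxin synergizes with IFNγ, but you test for it. Residual free heme should be largely removed by the bicarbonate washes, and the infrared bands support conversion to β-hematin. Viability covers gross toxicity. Dark particles can affect a Griess reading, but the pigment wells without IFNγ would expose a large optical artefact. I'm inclined to believe the rise itself.

What does a macrophage actually meet, though? Particles settle onto it over minutes to hours, and it touches their surfaces and engulfs those it can. Its response depends on their size, number and coating, none of which is fixed by micrograms per millilitre. Pouring in acid precipitates heme rapidly, which can give small or poorly ordered crystals, and vacuum drying can pack them into clumps. Annealing helps, but infrared bands establish the heme linkage without showing that the particles resemble those a parasite makes. The same mass could present a very different surface area.

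During infection, the cell instead swallows fairly regular crystals, roughly half a micrometre to a micrometre long, carrying lipids, proteins and other parasite material. Those companions can stimulate or suppress macrophages. Your washed crystals arrive bare and pick up whatever the medium offers. A tidy dose response would show that this preparation is active, but repeating it would not show that natural pigment is equally potent. Since the response is still rising, threefold also belongs to the top dose rather than being a constant.

I would conclude that this synthetic preparation, at 50 µg/ml, triples IFNγ-induced nitrite in this mouse line at 24 hours. I'm fairly sure that entering it as the pigment's general effect risks a substantial error, although I can't predict the direction. Before fixing the parameter, I'd make one addition: run gently isolated parasite hemozoin alongside it at matched heme doses, and use that dose response for the model.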